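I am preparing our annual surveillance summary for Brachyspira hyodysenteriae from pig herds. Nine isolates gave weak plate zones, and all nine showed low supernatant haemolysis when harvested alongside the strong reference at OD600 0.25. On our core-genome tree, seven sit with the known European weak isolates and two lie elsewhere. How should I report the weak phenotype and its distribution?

Hold those labels as unresolved until you have tested denser cultures. Some strains show strong activity only later in growth, so the plate and the early broth result can agree and still understate capacity.

Begin with the two outlying isolates and one subclade member, then complete the rest. Collect supernatants from independent cultures at OD600 0.25 and 0.55, each within about 0.05, with matched strong and weak controls. Using washed sheep erythrocytes, calculate percentage lysis from absorbance as 100 × (sample − sterile broth)/(detergent − sterile broth). Repeat saturated readings with diluted supernatants.

Test each isolate against the reference at each density, adjusting for multiple comparisons and considering how much the controls vary. Report it as weak only when both results are clearly lower. If it reaches the reference, report strong capacity with a density-dependent flag.

The tree only sets the order of retesting. An outlier that stays weak is reported as weak and may represent an independent origin. We do not know how often isolates catch up, and 0.55 is only a working value, so extend sampling if lysis is still increasing.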